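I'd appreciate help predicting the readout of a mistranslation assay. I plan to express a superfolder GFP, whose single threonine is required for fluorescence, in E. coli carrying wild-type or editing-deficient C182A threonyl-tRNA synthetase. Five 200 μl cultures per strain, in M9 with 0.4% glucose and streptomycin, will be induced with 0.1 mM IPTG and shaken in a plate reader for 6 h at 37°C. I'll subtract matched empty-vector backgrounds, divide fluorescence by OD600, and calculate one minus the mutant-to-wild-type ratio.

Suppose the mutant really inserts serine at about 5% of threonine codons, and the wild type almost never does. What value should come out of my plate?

With one essential threonine, each reporter molecule gets one chance to be spoiled. If serine there makes it dark, 5% misincorporation leaves 95% of the molecules fluorescent, and there is no compounding across sites.

Among your reagents, streptomycin deserves a look because it promotes ribosomal misreading. Your cells must be resistant to grow in it, though, and the usual mechanisms either inactivate the drug or protect the ribosome. Residual errors would have to differ between strains by a percentage point or more to matter, which is unlikely with the same marker and dose. The other ingredients and handling are similarly shared. Glucose can dampen induction, and limited aeration in 200 μl can slow chromophore maturation, but both should scale the two signals alike at similar densities. M9 contributes little fluorescence, and your empty-vector cultures account for that of the cells.

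The closer question is whether OD600 is a fair stand-in for reporter amount. The mutant also puts serine into its other proteins, and a 2% fall in reporter made per unit density would move your answer from 0.05 to about 0.07. However, threonine-to-serine changes are conservative, E. coli tolerates this editing defect well under ordinary conditions, and you are adding neither excess serine nor heat or oxidative stress. Dividing by density also absorbs small differences in yield. I would allow roughly a point or two of uncertainty for this, without expecting it to dominate. Overlaying the growth curves and comparing reporter protein levels would reveal a large mismatch.

I expect a mutant-to-wild-type ratio near 0.95, so your calculated value should be about 0.05, or 5%. On the plate, that will look like two bright sets of wells, with the mutant only slightly dimmer.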